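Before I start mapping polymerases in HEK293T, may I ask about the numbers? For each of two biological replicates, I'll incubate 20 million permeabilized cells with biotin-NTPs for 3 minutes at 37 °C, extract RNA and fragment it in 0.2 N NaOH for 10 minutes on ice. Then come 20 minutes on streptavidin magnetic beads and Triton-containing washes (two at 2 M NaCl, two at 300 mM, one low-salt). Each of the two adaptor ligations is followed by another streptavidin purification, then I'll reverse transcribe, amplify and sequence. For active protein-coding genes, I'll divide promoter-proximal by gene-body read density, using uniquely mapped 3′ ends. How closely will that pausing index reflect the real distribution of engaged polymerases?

The first contest is between nascent RNA and everything else. As rough estimates, 20 million cells contain 300 μg of RNA, while 100,000 engaged polymerases per cell would give 3 pmol of labelled ends, or 100 ng as 100-nucleotide fragments. Unlabelled RNA thus starts in about 3000-fold excess. Even if each purification let through a generous 1%, three would leave only 0.3 ng, against perhaps 10 ng of recovered nascent RNA. Most of that residue would be ribosomal and other structural RNA that you can filter out, so it should barely move the index.

Bead capacity is roughly a few hundred picomoles of biotin for a typical aliquot, comfortably above the labelled RNA. Free biotin-NTPs start in nanomole amounts and could compete, so your extraction needs the usual precipitation and desalting. Modest carryover would mainly reduce yield from both regions together.

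The remaining question is whether the two regions are counted equally. Three minutes would allow kilobases of elongation in a living cell, but biotin-NTPs stall polymerase within one or a few nucleotides, preserving its position. With the customary sarkosyl in the run-on buffer, paused polymerases are released to label too, although deeply backtracked ones remain underrepresented. Hydrolysis leaves one labelled 3′ end per polymerase, so long transcripts gain no extra counts. Paused transcripts are only about 20–60 nucleotides long, and the shortest will map less well, but you would need to lose half of them selectively to halve the index. Mild hydrolysis on ice should leave most mappable.

I would expect the index to track the real distribution of transcriptionally competent polymerases well, with a modest underestimate at promoters dominated by very short or arrested transcripts. Retain short inserts during library cleanup, and severalfold differences between well-covered genes should be meaningful.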